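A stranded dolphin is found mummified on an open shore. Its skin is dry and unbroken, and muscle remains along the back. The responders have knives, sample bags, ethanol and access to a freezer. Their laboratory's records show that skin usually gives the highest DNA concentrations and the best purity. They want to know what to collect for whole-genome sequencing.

**1. The usual approach is to take skin because it yields the most DNA. What is the flaw?**

Concentration barely predicts fragment length. Mummified skin can give plenty of clean DNA in short pieces, probably because it has endured sun and weather. Muscle is sheltered, and drying slows its decay, so its DNA can be more intact.

**2. What should the responders collect, and how should they store it?**

They should cut deep back muscle, below and behind the dorsal fin, bag it and freeze it at −20 °C without ethanol. Frozen muscle tends to keep longer fragments than muscle in room-temperature ethanol. Its yield is low and erratic, so they need enough for several extractions. Skin in 96% ethanol makes a useful reserve.

**3. How will they know whether they chose well?**

Findings are limited and differ between laboratories, so they should compare both tissues by automated electrophoresis or on an agarose gel. Integrity, quantity and purity must each meet the provider's requirements. Shallow sequencing then checks how much of the DNA is dolphin, since long fragments could be microbial.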